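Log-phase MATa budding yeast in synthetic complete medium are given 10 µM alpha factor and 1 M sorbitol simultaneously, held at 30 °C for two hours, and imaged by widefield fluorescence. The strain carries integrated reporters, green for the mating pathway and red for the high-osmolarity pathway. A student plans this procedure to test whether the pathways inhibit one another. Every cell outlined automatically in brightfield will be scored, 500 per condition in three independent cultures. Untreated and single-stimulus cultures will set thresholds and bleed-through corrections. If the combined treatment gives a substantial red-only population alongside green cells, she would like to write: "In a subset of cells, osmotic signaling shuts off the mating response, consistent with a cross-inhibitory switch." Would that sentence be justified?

The sentence requires that red-only cells are alive and reporting osmotic signaling, and that they would have turned green had that signaling not intervened. The sample size and replication are ample, single-stimulus controls address bleed-through, and 10 µM pheromone should be saturating.

Viability is less secure. Brightfield outlining includes dead cells, which can autofluoresce red while making no green reporter. The controls would reveal background death, though not any extra death caused by combined treatment.

The weakest assumption is that every cell has had a fair chance to respond. A log-phase culture is asynchronous, and cells past Start respond poorly to pheromone until they return to G1, whereas the osmotic response is available throughout the cycle. With pheromone alone, two hours should let most cells finish dividing and turn green. However, 1 M sorbitol temporarily stalls the cycle and slows translation. A cell just past Start might need 70–90 minutes to reach G1, plus perhaps 30–60 minutes of osmotic delay, plus time to make and mature the reporter. It could easily be red-only at two hours, beside a green neighbor that began in G1.

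That would produce the anticipated two populations without any switch between the pathways. The pheromone-only control lacks the delay, and the sorbitol-only control has no mating response to be delayed, so neither excludes it. A single image also cannot distinguish a response that was shut off from one that has yet to begin.

The sentence would therefore not be justified. She could report that a subset showed red fluorescence without detectable mating-reporter expression at two hours. To test for a switch, she should follow the same treatments by time-lapse for about four hours, scoring only demonstrably living cells and asking whether they remain red-only well after reaching G1.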